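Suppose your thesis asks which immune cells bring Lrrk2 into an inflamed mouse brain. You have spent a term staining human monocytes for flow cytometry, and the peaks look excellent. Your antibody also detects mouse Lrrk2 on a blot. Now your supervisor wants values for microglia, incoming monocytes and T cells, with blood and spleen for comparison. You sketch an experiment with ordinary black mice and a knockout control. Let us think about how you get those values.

Start by reconsidering those ordinary mice. For every five units of LRRK2 in a cultured human macrophage, a mouse macrophage has about one. Background fluorescence does not shrink to match, so your wild-type peak may land on top of your knockout peak. You could spend months trying clones when the trouble is too little protein.

So make your measurement group JAX 012466. These BAC transgenic mice overexpress normal mouse Lrrk2 from its own promoter, and their macrophages approach human levels. Order knockouts for every run, plus a few nontransgenic littermates. That order is your most important decision.

Next, practice on spleen. Stain the surface, fix, permeabilize, and add Alexa Fluor 647-conjugated c41-2 at several concentrations. Pick the one that best resolves transgenic from knockout among live cells positive for CD45 and CD11b. Do only the transgenics shift? Then endogenous protein is beneath your detection limit. Does nothing shift? Then work on your staining.

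Now you need monocytes in the brain, and a healthy perfused brain has very few. Inject 10 micrograms of α-synuclein fibrils into the midbrain bilaterally, giving controls saline. At 72 hours, take blood, perfuse, and digest the midbrain in 1 mg/mL collagenase IV with 20 µg/mL DNase I for 35 minutes at 37°C.

Within the CD11b gate, remove neutrophils using Ly6G. Call the CD45-low cells microglia and the CD45-high cells infiltrates. Keep Ly6C-negative infiltrates as well as positive ones, because they can be the richest in Lrrk2.

For every population in every tissue, subtract the parallel knockout median from the transgenic median. Expect signal in both infiltrate subsets and little in microglia or T cells. Each animal's blood tells you whether recruited cells have more.

Finally, the evidence here is narrow, which is why you test those littermates. Call your results overexpression, remember that it may alter the cells, and blot sorted cells if you need native levels.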